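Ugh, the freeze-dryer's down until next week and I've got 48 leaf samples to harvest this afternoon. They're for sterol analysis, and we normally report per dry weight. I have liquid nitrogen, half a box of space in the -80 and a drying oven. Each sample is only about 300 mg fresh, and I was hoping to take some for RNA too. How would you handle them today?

Snap-freeze everything today, keep it at -80 and freeze-dry next week. Sterols will be fine, and you can still report per dry weight. I'd skip the oven, since slow heating can alter sterols and makes this batch less comparable with earlier ones.

Before harvesting, label and weigh 48 freezer-safe 2 mL tubes for sterols, and label another 48 for RNA. Split each leaf as you cut it, avoiding the midrib. Put 50 to 80 mg straight into the RNA tube and freeze it within seconds, then quickly weigh and freeze the rest. That should leave roughly 20 to 30 mg dry, plenty for typical sterol GC-MS. Keep liquid nitrogen out of the tubes, as they can burst on warming.

Ninety-six tubes won't fit in half a box, so use labelled freezer bags in that space. If it's still tight, give the RNA priority, because the sterol samples can manage a week at -20.

Next week, load the sterol tubes still frozen with their lids open, dry to constant weight and reweigh on a balance reading to 0.1 mg or better. If the repair drags on, they will keep for months at -80. Alternatively, extract them frozen and convert using the dry-to-fresh ratio of spare leaves from each treatment, weighed today and oven-dried at 60 to 70 °C.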